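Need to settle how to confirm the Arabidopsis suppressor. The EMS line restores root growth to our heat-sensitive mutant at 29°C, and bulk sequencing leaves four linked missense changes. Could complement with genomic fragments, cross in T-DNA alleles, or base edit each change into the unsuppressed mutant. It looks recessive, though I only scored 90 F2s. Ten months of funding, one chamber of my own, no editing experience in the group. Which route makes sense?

I'd complement with genomic fragments, and order the T-DNA lines now as a backup. Complementation suits a recessive suppressor, uses routine methods and can give an answer in the T1, in about five months. Ninety F2s are plenty to distinguish recessive from dominant, provided the heat-sensitive mutation was homozygous throughout and roughly a quarter were suppressed.

Clone each wild-type gene with about 2 kb upstream and 0.5 to 1 kb downstream, and dip the suppressed line with the four constructs and an empty vector. Sow those plants now, so they flower as the cloning finishes. The right gene should bring back short roots at 29°C. Use a seed fluorescence marker such as FAST-Red, because antibiotic or herbicide selection distorts root growth.

Score about 20 independent T1s per construct on vertical plates beside both parents, then move them to permissive temperature to recover and set seed. Confirm in three T2 families, comparing fluorescent and dark siblings at both temperatures to exclude a construct that simply stunts roots. That takes you to about month eight. Since your chamber must also grow the plants, try to borrow a lit incubator for the 29°C assays.

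Meanwhile, test backcross F1s at 29°C. Intermediate roots would suggest semidominance, in which case complementation may be only partial. Also genotype the four changes in 100 to 200 suppressed F2s, as a few recombinants could eliminate candidates cheaply.

T-DNA alleles become the better route if a gene is too large to clone, and a second allele that suppresses is strong independent evidence. Cross them to the unsuppressed mutant early, since you need two generations. A negative won't exclude the gene, because a null may not behave like your missense change.

I'd leave base editing unless the allele proves to be a gain of function. Even then, transforming the suppressor version of each gene into the unsuppressed mutant is a safer use of your ten months.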